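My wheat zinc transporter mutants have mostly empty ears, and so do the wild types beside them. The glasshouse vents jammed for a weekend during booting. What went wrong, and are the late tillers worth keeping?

Heat almost certainly sterilised the pollen. Meiosis happens around booting, when a day or two above about 30 °C can wreck grain set, and the wild types failing too points away from your mutations.

Keep the late tillers, since those that hadn't reached booting should set seed.

- Keep them watered, lightly fed and near 20 °C, and cut off completely empty ears.
- Bag ears before flowering, and distrust grain on the damaged ones, because sterile florets gape and outcross.
- Look for plump yellow anthers shedding pollen, then swelling grain ten days later. If these fail too, check for continued overheating or drought.

Use this harvest for seed only, as poor set distorts both yield and grain zinc. Resow now if you need those measurements.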